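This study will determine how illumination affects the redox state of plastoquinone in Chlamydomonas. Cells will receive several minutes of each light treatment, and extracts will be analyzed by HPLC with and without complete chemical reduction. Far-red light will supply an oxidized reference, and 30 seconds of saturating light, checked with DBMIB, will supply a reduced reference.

We will first report F, the untreated plastoquinol signal divided by the fully reduced signal, beside both references. The quantity 100 × (F − F_ox)/(F_red − F_ox) will follow as an index, with no values capped or excluded for exceeding 100%.

The reason is that the brief reference sets no upper bound, even with DBMIB confirmation. It leaves approximately half of total plastoquinone reduced, yet several minutes of moderate light can reach approximately two-thirds. Exchange with stores is probable but unproven, so we will examine overshoots by following F and total plastoquinone per cell over time.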